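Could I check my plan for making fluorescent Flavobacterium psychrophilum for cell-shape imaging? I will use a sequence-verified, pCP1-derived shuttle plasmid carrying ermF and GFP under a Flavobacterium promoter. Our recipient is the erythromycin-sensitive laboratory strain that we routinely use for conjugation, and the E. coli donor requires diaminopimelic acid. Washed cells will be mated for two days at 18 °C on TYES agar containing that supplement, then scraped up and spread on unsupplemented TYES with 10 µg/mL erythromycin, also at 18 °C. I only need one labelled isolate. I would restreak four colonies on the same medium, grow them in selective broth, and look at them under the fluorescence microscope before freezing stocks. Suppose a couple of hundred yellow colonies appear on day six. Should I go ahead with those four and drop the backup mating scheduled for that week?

The donor is the most obvious source of unwanted colonies, since it gets scraped up along with everything else. However, it cannot keep building its wall without diaminopimelic acid, and the little carried over from the mating plate will not sustain colonies through six days and a restreak. Yellow colonies appearing at that pace at 18 °C also fit F. psychrophilum well, whereas E. coli would be cream.

Could they be recipients that never acquired the plasmid? Your strain is sensitive to erythromycin, and spontaneous resistance should be much too rare to make a likely explanation for a couple of hundred colonies. Sensitive cells sheltering in a dense patch should fail on restreaking. A resistant mutant would survive that step, but it would not show GFP fluorescence, and you will be looking at every candidate before freezing it. An occasional impostor would cost you one of four picks when you need only one.

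The plasmid itself gives little cause for concern. A pCP1-derived replicon is suited to this host, the strain routinely accepts DNA by conjugation, and you keep selection on through the broth culture, so cells that lose the plasmid will not take over. Sequence verification and a Flavobacterium promoter make expression likely, and cool, aerobic growth suits GFP folding and maturation. The signal might be dimmer than you would like, but a second mating with the same construct and recipient would give you the same brightness. Your microscope check will also show directly whether the cells are the expected slender rods and are bright enough to outline.

That leaves very little for the backup to protect against. Even if all four picks disappointed, you would have many more colonies on the original plates, available sooner than any from a new mating. I would be surprised if you needed them, although only the microscope can confirm the label. Yes, go ahead with the four as planned and drop the backup mating.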